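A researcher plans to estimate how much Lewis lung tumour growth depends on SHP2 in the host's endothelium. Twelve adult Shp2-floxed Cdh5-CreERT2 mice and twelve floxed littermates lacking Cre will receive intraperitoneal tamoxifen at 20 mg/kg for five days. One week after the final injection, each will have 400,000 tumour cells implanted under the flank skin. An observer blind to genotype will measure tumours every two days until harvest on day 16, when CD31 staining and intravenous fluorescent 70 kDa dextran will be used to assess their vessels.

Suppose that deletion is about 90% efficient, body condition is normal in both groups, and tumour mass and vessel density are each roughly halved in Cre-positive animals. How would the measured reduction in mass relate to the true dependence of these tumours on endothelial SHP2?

Cdh5-CreERT2 is expressed in endothelium, where tamoxifen lets it enter the nucleus and permanently excise the floxed sequence. The week before implantation allows existing SHP2 protein to decay and much of the drug to clear. Tumour vessels then sprout from host cells that already lack SHP2, while the implanted cancer cells retain it. Both groups receive tamoxifen, so its direct effects are shared.

Because deletion occurs throughout the body, it is reasonable to ask whether damaged normal vessels could slow the tumours indirectly. To halve tumour mass, that damage would have to be substantial, with leakage or poor organ perfusion that would be expected to cause oedema, wasting or obvious illness. These mice remain in normal condition. Established adult endothelium also divides rarely and relies much less on growth factor signalling than sprouting endothelium does. General vascular disruption is therefore an unlikely explanation, whereas halved vessel density fits a local restriction of angiogenesis.

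The roughly 10% of cells that escape deletion can still contribute to new vessels, which would make the measured effect slightly conservative. A rough proportional correction turns a 50% reduction into about 55%, a difference probably smaller than the sampling uncertainty with twelve mice per group.

The measured reduction is thus a fair estimate of the true dependence. In this model, about half of the tumour mass reached by day 16 depends on host endothelial SHP2.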